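A short stretch of mostly oily residues can spoil a receptor fragment's display on yeast. Cut away the membrane anchor but leave that neighbouring stretch, and little protein appears on the surface, probably because it clumps inside. Cut further, and display improves. So the smaller deletion can be the more damaging one.

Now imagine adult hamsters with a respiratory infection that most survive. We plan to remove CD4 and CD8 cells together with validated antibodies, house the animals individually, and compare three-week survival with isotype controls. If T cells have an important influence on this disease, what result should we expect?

Many of you will say more deaths. But we've chosen the complete removal, which also clears away whatever mischief a residue might make. The hamster with neither subset matches the closely trimmed receptor. A hamster with one subset would match the fragment still carrying its oily stretch. The likeness is only one of pattern, but it warns us that survival could look normal and hide important subset effects.

In one immunodeficient mouse model, animals without both subsets can do better than those without either one, for reasons unknown. In others, double depletion is the most lethal. For hamsters we can't predict, and that makes it an unreliable screen. Check by running four groups from day one: control, CD4-depleted, CD8-depleted and doubly depleted. A reversal should appear as the double group outliving the singles. Whatever survival shows, compare daily weights and pathogen load at three weeks across all four.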